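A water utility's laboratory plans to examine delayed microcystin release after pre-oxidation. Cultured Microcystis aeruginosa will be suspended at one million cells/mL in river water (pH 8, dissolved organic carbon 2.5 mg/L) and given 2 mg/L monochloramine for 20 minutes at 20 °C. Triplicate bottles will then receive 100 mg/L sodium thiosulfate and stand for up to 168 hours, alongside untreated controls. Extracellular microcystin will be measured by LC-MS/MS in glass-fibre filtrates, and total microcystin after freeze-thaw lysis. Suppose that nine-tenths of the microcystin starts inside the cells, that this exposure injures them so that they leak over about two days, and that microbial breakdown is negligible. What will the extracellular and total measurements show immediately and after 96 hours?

Filtration measures toxin already outside the cells, whereas freeze-thaw lysis recovers both pools. Leakage therefore raises the extracellular value without changing the total. Monochloramine reacts very slowly with microcystin, so 20 minutes destroys almost none, and quenching stops further oxidation without repairing injured cells.

The thiosulfate is in excess, but it amounts to only about 0.6 mM of a mild reductant. At pH 8 this should neither lyse cells nor appreciably degrade microcystin, and the salt elutes well before the toxin during chromatography. It should not alter the outcome.

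Immediately after quenching, extracellular microcystin will be near its starting value of 10% of the total, perhaps slightly higher, and the total will match the controls. By 96 hours, the two-day leakage will be essentially complete, so extracellular toxin will approach the total, a rise of up to roughly tenfold. The total will remain about the same. Untreated controls should keep most of their toxin inside the cells, although growth may raise their total. Sampling only at the quench would miss the release.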